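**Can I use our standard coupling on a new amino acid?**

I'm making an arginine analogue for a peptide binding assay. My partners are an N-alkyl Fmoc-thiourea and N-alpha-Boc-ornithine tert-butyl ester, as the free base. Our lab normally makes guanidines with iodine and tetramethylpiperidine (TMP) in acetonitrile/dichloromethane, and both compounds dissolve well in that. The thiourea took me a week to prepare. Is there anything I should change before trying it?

**Best answer**

You can keep your usual conditions. The thing to check with this chemistry is whether the attacking amine is primary or secondary. With a secondary partner, such as a morpholino ring nitrogen, even bulky TMP takes a share of the carbodiimide intermediate, and its adducts become the main impurities. In that situation you would swap it for a generous excess of N-ethylmorpholine.

Your ornithine reacts through its side-chain NH2, which is an unhindered primary amine. That is the kind of partner for which iodine and TMP work, so there is no reason to change the base.

Combine the amine, iodine and your normal amount of TMP in dry solvent, add the thiourea, and stir at room temperature until it has been consumed. Work up as you always do. As with any new substrate, try a small portion first and confirm the product by LC-MS. Its neutral mass will be 33.99 Da below the combined masses of your two partners. If that looks good, run the rest.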